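A control that does part of the treatment's work makes the treatment look weak.

In light-driven disinfection, bare roughened plastic removes bacteria from water, probably by adhesion. Plastic with a light-activated coating removes few in darkness, so subtracting the bare control understates killing.

Fluorescent tension sensors glow longer when pulled. Controls missing an anchor should feel no force, yet can glow longer still, possibly through altered shape, implying negative tension. Both baselines imitate the effect being sought.

**Exercise.**

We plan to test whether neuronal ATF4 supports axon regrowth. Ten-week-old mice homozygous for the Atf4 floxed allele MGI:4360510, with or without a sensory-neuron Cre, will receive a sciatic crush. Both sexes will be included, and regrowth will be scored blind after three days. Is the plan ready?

**Solution.** The only reference group is itself engineered, and any change it already carries gets subtracted from the answer. Here the insertion corresponds to the bare plastic or shortened sensor. Its loxP cassette disrupts the first splice donor, so homozygotes fail to induce ATF4 in injured ganglia even without Cre. A real requirement for ATF4 would be missed.

The plan is not ready. Reports are limited to one colony, but treat this allele as null unless yours proves otherwise. Sequence the insertion junctions, and compare ATF4 in injured ganglia from Cre-negative homozygotes and wild-type littermates. If only wild types induce it, switch to a validated allele or neuron-targeted knockdown.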